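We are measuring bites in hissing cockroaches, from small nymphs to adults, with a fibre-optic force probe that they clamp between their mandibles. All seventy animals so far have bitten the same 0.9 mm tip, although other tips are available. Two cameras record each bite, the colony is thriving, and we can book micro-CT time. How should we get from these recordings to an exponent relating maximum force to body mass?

Collect more bites before fitting anything. With one tip, opening angle is tied to body size. Applying a single force-angle curve will not reliably fix that, because the best angle may change during growth. A gaping nymph could be near its peak while an adult with barely parted jaws is well below its own. A shared curve could then boost the wrong animals.

1. Offer several tip thicknesses within every size class, aiming to span its strongest angle. Extract the joint axis, contact point and opening angle θ from both camera views.

2. Divide each reading by the cosine of the angle between the bite and the probe's sensing axis. Multiply by contact out-lever over mandible-tip out-lever, both perpendicular to the joint axis. Correct for any change in leverage along the probe.

3. Scan a head from each class for muscle volume V and out-lever Lo. Rotate the mandible digitally to get fibre length L, pennation φ and effective in-lever Li across angles.

4. Write F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo. Take peak stress σ and shape β from your species or a close relative.

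5. Use nonlinear least squares to find the angle where L equals the optimal length Lopt, separately for each class. Aim for eight or more animals within about 25% of each scanned specimen's mass. Regress that angle on mass, and use a common value only if the data justify it. This step can decide the direction of your correction.

6. Divide each curve by its maximum to get f. Regress log(standardised force/f) on log mass.

Scatter should fall, residuals should lose their dependence on angle, and any trend in optimum should persist without your sparsest classes. The evidence for such trends is limited to one ant species, and the model assumes full activation, negligible passive force, and constant σ and β across sizes. Testing a few individuals on every tip would give you a direct check.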